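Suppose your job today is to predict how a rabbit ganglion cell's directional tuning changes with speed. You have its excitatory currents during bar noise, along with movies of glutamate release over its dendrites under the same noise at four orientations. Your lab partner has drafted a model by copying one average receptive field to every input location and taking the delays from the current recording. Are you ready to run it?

You are not, because copying that field erases possible causes of tuning. Size, orientation or surround differences can do nearly what delays do, yet leave the summed map looking ordinary. A wider field, for instance, sees a moving bar for longer.

So go to the movies. Average each terminal's response by bar position and time, and fit its own width, axis, surround and kinetics. Add those fitted inputs together and run your speeds. We know this from modeling, and its prevalence in tissue is unsettled, so record real sweeps at several speeds to check your curve.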